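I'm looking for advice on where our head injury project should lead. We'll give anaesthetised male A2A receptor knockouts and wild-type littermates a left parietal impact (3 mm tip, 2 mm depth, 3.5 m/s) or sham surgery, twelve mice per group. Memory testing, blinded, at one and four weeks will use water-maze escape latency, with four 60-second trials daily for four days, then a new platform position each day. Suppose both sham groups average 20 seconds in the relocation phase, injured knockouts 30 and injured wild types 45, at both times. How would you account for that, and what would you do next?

That pattern suggests that losing the A2A receptor gives partial, lasting protection against injury-induced impairment of spatial working memory. Next, I would test whether an A2A antagonist given after injury reproduces it in wild types.

Injury adds 25 seconds in wild types and 10 in knockouts, from equal baselines. Test that as a genotype-by-injury interaction. A plausible mechanism is that adenosine released by trauma acts on A2A receptors to promote glutamate release and inflammation.

Could poorer swimming explain it? Injured wild types would have to swim at under half sham speed, and a third slower than injured knockouts, with no recovery by four weeks. Unilateral parietal impact usually affects swimming only mildly, and motor deficits ease over the first weeks, so a large, unchanged gap fits a cognitive deficit much better. Report speed and path length from your tracks as usual.

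For the drug study, compare immediate and delayed dosing against vehicle, include knockouts to check specificity, and measure hippocampal damage and glial activation. That will tell you whether there is a usable treatment window.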